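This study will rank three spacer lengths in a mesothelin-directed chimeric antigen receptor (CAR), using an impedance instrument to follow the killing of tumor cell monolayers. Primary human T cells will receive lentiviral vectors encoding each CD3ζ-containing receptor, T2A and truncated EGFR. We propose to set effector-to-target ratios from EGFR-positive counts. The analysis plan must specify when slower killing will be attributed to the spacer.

No spacer will be ranked until its CAR protein has been seen, because EGFR staining establishes only transduction. In retrovirally transduced primary human T cells, one CD8-hinge CAR linked to P2A-CD34 is poorly expressed and gives no significant interferon-gamma response despite good marker staining. It works without the cassette. That finding concerns a different vector and readout, so we will check our own constructs directly.

Why is the receptor lost? The cause is unknown. It could be an effect of the cassette, or a cloning error or rearrangement in that particular vector. Our procedure does not depend on the answer, since marker staining misses the loss either way.

We will lyse five million cells per exact construct, at similar EGFR-positive fractions, alongside untransduced cells. Equal protein will be blotted with 0.2 µg/mL anti-CD3ζ and a GAPDH control, and total CAR read above endogenous CD3ζ.

Comparable bands will permit EGFR-based ratios. If any band is missing or much weaker, we will rebuild all three without the cassette, confirm expression and rank those versions.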